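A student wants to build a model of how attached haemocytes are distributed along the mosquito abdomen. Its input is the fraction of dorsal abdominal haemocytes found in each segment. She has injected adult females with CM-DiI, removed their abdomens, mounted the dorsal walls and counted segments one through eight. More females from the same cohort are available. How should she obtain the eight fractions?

Each fraction is a segment's count divided by the total, so an error in one segment enters all eight.

A cell is counted only if it stands out from its background. Removing the abdomen tears flight muscle, which then incorporates CM-DiI and outshines nearby haemocytes. If segment one has N cells visible beforehand and H become hidden, the mount shows N − H. With R cells in the remaining segments, its fraction becomes (N − H)/(N − H + R). This is too small, and every other fraction is too large.

Her mounts cannot reveal H, and there is no standard correction, so she must measure N before cutting. She should label fresh females, cold-anaesthetise them, restrain them with wings aside and count segment one through the dorsal cuticle. She can then dissect each for the other segments, and divide every segment's count by N + R.

Recounting segment one after dissection estimates the loss, as intact minus dissected. Even N may omit cells that lie deep or under dark cuticle.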